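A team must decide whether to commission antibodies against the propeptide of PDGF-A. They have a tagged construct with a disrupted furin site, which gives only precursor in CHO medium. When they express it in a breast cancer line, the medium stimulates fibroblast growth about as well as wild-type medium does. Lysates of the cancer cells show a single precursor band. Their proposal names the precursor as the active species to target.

**1. Do these data justify ordering the antibodies?**

They do not yet, because mature protein could explain the growth. The cancer line may have proteases that CHO lacks, and lysates can miss secreted products. GDF15 R193A sets a precedent by yielding mature-sized protein in Caco-2 despite resisting cleavage elsewhere, although nobody knows how common this is.

**2. What should the team measure?**

They should search the entire precursor for two arginines separated by two residues, then predict tagged fragments at 0.11 kDa per residue plus tag and glycans. Most importantly, they should blot reduced medium from both lines carrying empty vector, wild type or mutant. Within each line, they should compare mature / (mature + precursor), remembering that matrix retention of precursor inflates it.

**3. How does the answer affect the purchase?**

Negligible mature protein in active cancer-cell medium supports pursuing the precursor. Otherwise, they should postpone, test convertase and metalloproteinase inhibitors separately, and repeat the growth assay with a validated host or a secreted double mutant that stays intact.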